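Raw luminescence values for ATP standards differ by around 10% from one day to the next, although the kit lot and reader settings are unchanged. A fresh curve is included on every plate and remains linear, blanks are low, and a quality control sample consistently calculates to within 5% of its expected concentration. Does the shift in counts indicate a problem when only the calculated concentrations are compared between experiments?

No, a 10% shift in raw counts between days is normal, and your calculated concentrations can be compared between experiments. Luciferase output varies with temperature, reagent age and the interval before reading. These affect standards and samples on the same plate alike, so your fresh curve corrects for them. A quality control sample that stays within 5% is good evidence that the correction works.

Carry on as you are, letting the reagent reach room temperature and keeping the read delay consistent. It helps to store the control as single-use aliquots at −80 °C, prepared independently of the standards, because a shared stock could deteriorate without changing the calculated result. I would only investigate if the control began to drift or counts fell steadily over successive runs, starting with fresh ATP standard and reagent.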